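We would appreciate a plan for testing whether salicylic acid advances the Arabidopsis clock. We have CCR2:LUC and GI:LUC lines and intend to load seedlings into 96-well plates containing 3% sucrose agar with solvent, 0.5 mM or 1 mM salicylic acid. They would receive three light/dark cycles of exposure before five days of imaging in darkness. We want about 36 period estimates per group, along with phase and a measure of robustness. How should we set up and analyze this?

Seedlings kept in wells through extra light/dark cycles can lose rhythm strength in subsequent darkness, while their peaks slip about an hour per cycle. Your solvent controls could therefore be weakened and three or four hours late. Salicylic acid can limit that deterioration, so a simple comparison could show an apparent advance because the controls moved.

1. Run a solvent pilot with zero, one, two and three cycles in wells for each reporter. Match age at recording, since age and confinement have not been clearly separated. The evidence comes from one laboratory and chiefly concerns CCR2:LUC for robustness, so your own baseline matters.

2. Choose the shortest workable exposure and use it for every dose. Ideally, finish entrainment on growth plates, transfer late on day six and record from that dusk. If exposure needs longer, include freshly loaded controls of the same age. Stagger sowing and loading for separate runs.

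3. Divide 36 by the fraction successfully fitted in your pilot. If about a quarter fail, load 48 per group.

4. Fit an identical window of at least three cycles by FFT nonlinear least squares. Use the second circadian peak for phase and the standard deviation of period for precision.

5. Report the failure percentage and the inclusive mean relative amplitude error (RAE), which is (sum of fitted RAEs + number of failures) / total seedlings. Larger values indicate weaker rhythms. Leaving failures out flatters the weakest groups.

6. Plot these measures and damping against days in wells. If treated seedlings peak earlier than waiting controls but no earlier than fresh ones, prevention of drift may explain the advance.

Watch for chlorosis at 1 mM, a dose that can also advance phase outright. Salicylic acid can shorten period too, especially without sucrose, so read phase alongside period and do not treat it as a neutral stabilizer.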